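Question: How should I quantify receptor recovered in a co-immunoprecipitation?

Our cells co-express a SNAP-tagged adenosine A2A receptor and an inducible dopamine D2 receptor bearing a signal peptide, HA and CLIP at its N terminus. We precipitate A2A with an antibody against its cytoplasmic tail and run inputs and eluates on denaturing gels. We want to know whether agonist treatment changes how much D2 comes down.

Most people would probe for HA because it distinguishes the partners, but in this position the tag can go undetected on mature, N-glycosylated receptor. The blot might then describe only immature D2, leaving most of the protein uncounted.

Probe inputs and eluates with anti-SNAP/CLIP. This antiserum also sees your SNAP-tagged bait, so first run cells expressing each construct alone. If their bands overlap, improve the separation or retag the bait before quantifying.

Identify D2 bands in the D2-only cells, using parental cells as the negative control. Adding about 6 µM tunicamycin throughout induction should remove the upper, mature band in favor of a lower one. Add the background-subtracted mature and immature signals in each lane. Divide the eluate sum by the input sum, allowing for the fractions loaded, and confirm that bait recovery is comparable.

This failure is documented for just one construct and anti-HA reagent, so D2 may escape it. Duplicate input blots will tell you: anti-HA is usable if it shows the same D2 pattern as anti-SNAP/CLIP.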